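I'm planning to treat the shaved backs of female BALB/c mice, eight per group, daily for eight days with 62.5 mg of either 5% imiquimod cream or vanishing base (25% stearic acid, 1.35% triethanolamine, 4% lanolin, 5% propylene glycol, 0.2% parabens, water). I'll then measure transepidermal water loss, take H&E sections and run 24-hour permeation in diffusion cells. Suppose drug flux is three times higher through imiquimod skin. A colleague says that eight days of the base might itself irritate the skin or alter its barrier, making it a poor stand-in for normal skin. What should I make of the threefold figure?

Vanishing base is a conventional, bland cosmetic cream. The triethanolamine neutralises only about a tenth of the stearic acid to form a mild soap, lanolin is an emollient, and 5% propylene glycol is a modest dose. Eight days of it may alter hydration a little, whereas imiquimod cream produces marked inflammation, scaling and abnormal keratinisation. Both groups also share the shaving and rubbing.

For the base to create your result, it would have to cut normal permeability to about a third, which is implausible for this formulation. The irritation your colleague suggests would push the other way, raising control flux and making threefold a slight underestimate of the difference from untouched skin. Your planned water loss readings and sections would also show any substantial damage.

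Take the figure at face value, with its confidence interval across mice. Skin treated with imiquimod cream is about three times as permeable to your drug as base-treated skin, consistent with an impaired barrier in the psoriasis-like model, and the base is a reasonable control.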